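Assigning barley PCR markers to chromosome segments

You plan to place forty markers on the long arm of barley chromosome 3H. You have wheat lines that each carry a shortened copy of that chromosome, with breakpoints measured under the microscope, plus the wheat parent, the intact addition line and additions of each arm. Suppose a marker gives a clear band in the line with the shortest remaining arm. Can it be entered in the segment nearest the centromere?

That depends on whether the less deleted lines also give the band. True terminal deletions are nested, so a sequence that survives a large deletion must survive every smaller one.

One band falls short because a stock can contain more than its appearance suggests. The Chinese Spring wheat line 4AL-13, nominally broken 0.59 of the way along the long arm of 4A, retains sequence from near the tip. Read alone, it puts some distal markers far too close to the centromere. Microscope estimates also misorder several distal breakpoints on that arm. How often barley stocks have such problems isn't established, so unless dense genotyping has confirmed a simple terminal deletion in your line, proceed as follows.

1. Run all forty markers on the whole series side by side. Include the intact addition as the positive control, the wheat parent as the control lacking 3H, and the arm additions.

2. Arrange the lines so that their marker sets nest as well as possible, treating the measured breakpoints as a provisional order.

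3. Call a marker proximal to a breakpoint only when that line and all lines broken farther out retain it. This is the step that most protects the map.

4. If one line has markers that less deleted lines lack, and no reordering resolves this, suspect a retained fragment. Give those markers their own bin, placed using the other lines.

5. Compare the placements with a barley genetic map, because panel patterns alone do not fully locate a fragment.

Repeating the single positive reaction is no substitute, since DNA that is really present will amplify again. Nor does a negative tip marker clear the line, since it detects a fragment only by lying within it. Enter your marker in the innermost segment once the less deleted lines all show it too.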